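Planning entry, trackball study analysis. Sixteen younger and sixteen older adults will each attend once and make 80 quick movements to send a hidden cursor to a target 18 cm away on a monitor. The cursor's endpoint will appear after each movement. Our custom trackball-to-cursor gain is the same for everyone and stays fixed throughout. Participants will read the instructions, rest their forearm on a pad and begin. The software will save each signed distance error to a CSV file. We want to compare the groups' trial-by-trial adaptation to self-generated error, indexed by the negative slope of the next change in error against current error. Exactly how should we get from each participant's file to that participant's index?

The arithmetic is short, so what we need to settle is which trials belong in it. Signed errors preserve the direction of correction, the forearm pad should limit postural drift, and eighty quick movements are unlikely to cause much fatigue. Hiding the cursor means that visual correction happens between trials, as we want.

The gain looks inert because it never changes, but it is custom, and nobody practises with it. Everyone's opening movements will therefore involve discovering how far the ball sends the cursor. That probably produces a run of large errors of the same sign, which would have great leverage in a regression and pull our index down. If older adults start further off or settle more slowly, we could mistake that for a difference in correcting their own errors.

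Removing each person's mean wouldn't remove that curve, and discarding a few trials from everyone could leave more of it in the slower group. We should locate the settling point individually, by one rule fixed in advance. Somewhat unequal trial counts will matter much less than leftover learning.

Current error also appears on both sides of the regression, so independent noise alone gives an index near one, even without correction. Trimming won't cure that, and groups with different mixtures of planning and execution noise could differ for that reason.

For each file, fit an exponential plus constant to signed error across trials and discard the first three time constants, dropping nothing if it fits no better than a constant by BIC. On the remaining consecutive pairs, regress next error minus current error on current error, with an intercept, and negate the slope. I'm fairly confident this removes initial learning. Report it as a noise-dependent index, since pure noise scores about one.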